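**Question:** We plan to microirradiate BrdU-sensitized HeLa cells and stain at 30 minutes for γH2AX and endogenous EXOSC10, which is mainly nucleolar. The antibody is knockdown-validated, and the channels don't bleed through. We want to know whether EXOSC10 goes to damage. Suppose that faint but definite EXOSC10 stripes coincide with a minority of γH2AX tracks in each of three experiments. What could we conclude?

**Best answer:** You would be looking for a small accumulation beside a large, bright store of the same protein. Such a store dominates the image and probably leaves little protein free to move, so real recruitment can be scored as absent. That is why EXOSC10 is often released from nucleoli first, using an hour of 40 nM actinomycin D, a dose that favours RNA polymerase I and largely spares the polymerase II activity that recruitment appears to need.

To mislead you, though, that bias needs a conclusion resting on missing stripes, or on their number or strength. Yours would rest on their existence, and overlooked stripes can't cancel visible ones. Keep your protocol, and if you get that result, conclude that EXOSC10 is recruited to laser damage.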